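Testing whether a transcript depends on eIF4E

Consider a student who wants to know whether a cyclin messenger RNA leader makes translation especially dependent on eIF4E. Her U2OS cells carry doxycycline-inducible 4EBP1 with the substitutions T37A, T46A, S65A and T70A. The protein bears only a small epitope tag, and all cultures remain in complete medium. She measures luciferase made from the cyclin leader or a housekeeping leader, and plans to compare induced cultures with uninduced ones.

Induce the four-alanine protein and make the comparison as planned. For each culture, divide luciferase activity by luciferase messenger RNA abundance. Then divide the induced value by the uninduced value. A lower ratio for the cyclin leader than for the housekeeping leader indicates greater sensitivity to eIF4E sequestration. Confirm induction by blotting, and include empty-vector cells to account for doxycycline itself.

The same mutant needs more care when multimerizing tags turn 4EBP1–eIF4E binding into puncta. There it can still respond to mTORC1 inhibition, which makes it unsuitable as a maximum signal or a counter-screen, and the remedy is to replace every serine and threonine with alanine. Reports of this behavior are mixed, so users of such sensors should compare their control with and without Torin1.

The student's protein has only an epitope tag and serves as a translation inhibitor. Her conclusion requires it to sequester enough eIF4E to reduce translation, and does not depend on binding being maximal or wholly independent of mTORC1. The conventional mutant suits that purpose, and no further substitutions are needed.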